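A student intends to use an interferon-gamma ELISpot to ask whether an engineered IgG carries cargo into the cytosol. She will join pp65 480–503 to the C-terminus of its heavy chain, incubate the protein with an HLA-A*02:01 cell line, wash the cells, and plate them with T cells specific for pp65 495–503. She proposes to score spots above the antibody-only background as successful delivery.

In culture, this fusion can place its epitope on surface MHC-I without entering the cell, and T cells respond to those complexes too.

**1. Would extra spots establish delivery?**

No. They would show presentation, which could include both real delivery and outside loading. The antibody-only wells contain no epitope, so they cannot separate the two. Washing removes free protein but leaves loaded MHC-I behind.

**2. Should her insert end at 503, 506 or 516?**

It should end at 516. A native tail blocks external loading, but it must be about seven residues or longer for the epitope to appear after delivery, and 13–16 is best. Ending at 506 provides only three and gives no display.

**3. How should she judge the rebuilt fusion?**

She should run 480–516 on both her antibody and an escape-deficient version, at 37 °C and her chosen dose, in the ELISpot itself. Responses to both call for redesign, and responses to neither call for investigating delivery and processing. If only her escape-competent antibody raises spots, she should keep it and report delivery.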